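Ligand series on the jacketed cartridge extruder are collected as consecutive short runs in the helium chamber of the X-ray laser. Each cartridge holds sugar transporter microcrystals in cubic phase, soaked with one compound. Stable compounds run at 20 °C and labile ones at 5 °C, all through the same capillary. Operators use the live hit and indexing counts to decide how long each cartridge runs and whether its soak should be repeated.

1. Confirm that each chilled mixture stays cubic, since these steps fail if the lipid crystallizes.

2. Run a ligand-free reference at each temperature. Cold matrix can stiffen, widen and collect in lumps instead of being cut off by the pulses. Hits may roughly double and index less often, which a warm reference would wrongly attribute to the compound.

3. Average dozens of stream widths per reference during exposure, because lumps fluctuate and offline tests understate them. Divide cold by warm to get r.

4. Predict cold hits as 1 − (1 − H)^r from the warm hit fraction H. Trust the cold reference over this estimate, as the effect has had little testing across injectors.

5. Using each cartridge's own H, calculate its single-crystal share, −(1 − H)ln(1 − H)/H. Question the soak or hit finder only if indexing falls far below this, since thicker streams naturally produce overlaps.

6. Set run length by indexed frames per exposure, and try multi-lattice indexing before diluting. Cold cartridges may finish first despite their lower indexing percentage.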